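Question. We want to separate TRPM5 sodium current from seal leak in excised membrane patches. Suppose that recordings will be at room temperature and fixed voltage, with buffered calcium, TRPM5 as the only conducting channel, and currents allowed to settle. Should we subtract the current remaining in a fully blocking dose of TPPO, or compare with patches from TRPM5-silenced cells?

Model answer. Assigning a drug-sensitive difference to one channel can fail, because the drug may change other contributors to the signal. In intact HGT-1 cells, 500 μM TPPO itself raises the sodium signal reported by the dye SBFI, possibly through other channels, so knockdown is the better test there.

Such confusion needs a second responsive pathway or a disturbed indicator. These patches have no other conducting channel and no dye, while voltage and calcium are imposed. Comparing separate patches would merely add variation in seal leak.

Use the ordinary subtraction. Record the settled current, apply TPPO to the same patch, and report the difference as TRPM5 current.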